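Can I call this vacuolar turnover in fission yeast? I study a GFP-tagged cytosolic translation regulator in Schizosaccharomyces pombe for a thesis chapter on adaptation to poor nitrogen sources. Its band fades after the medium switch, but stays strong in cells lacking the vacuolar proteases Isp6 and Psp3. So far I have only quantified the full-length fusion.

Such blots can arise because vacuoles digest the protein, or possibly because losing their proteases disturbs the nutrient signaling that triggers destruction elsewhere. Evidence for the second route is thin, but band intensity cannot separate them. Stain the vacuoles and see whether the preserved protein accumulates inside. In cells with normal proteases, look for vacuolar fluorescence and free GFP, about 27 kDa, after the switch. Compare both strains' mobility with and without phosphatase, too, because reduced phosphorylation hints at altered signaling. If the protein stays cytosolic, say its loss requires these proteases, perhaps indirectly.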